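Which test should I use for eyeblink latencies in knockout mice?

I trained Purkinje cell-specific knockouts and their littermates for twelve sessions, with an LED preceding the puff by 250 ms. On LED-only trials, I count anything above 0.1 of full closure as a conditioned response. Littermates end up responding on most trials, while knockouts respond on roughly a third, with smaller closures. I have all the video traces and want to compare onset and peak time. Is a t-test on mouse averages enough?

Use a trial-level mixed model that includes each response's amplitude, and look at amplitude against latency before interpreting it.

The reason is that random eyelid twitches can exceed 0.1 too. Your knockouts make fewer real responses, so twitches will weigh more heavily in their averages. With a twitch fraction f, the mean moves by f × (twitch mean − true mean). If, for illustration, a quarter of detections were twitches averaging 320 ms, a true onset of 160 ms would read as 200 ms. Your t-test could call that a timing deficit, and a finer onset algorithm would not help.

1. Keep LED-only trials with a steady baseline and closure above 0.1. Extract onset, peak time and peak amplitude. Search past 250 ms, bearing in mind that extra time collects extra twitches.

2. Plot amplitude against both latencies by genotype. Look for big closures peaking around puff time and little ones landing anywhere. Session one shows roughly what untimed movement looks like, and running your detector on stretches without stimuli estimates the false detection rate.

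3. Fit the main model for onset and peak separately:

   `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

   This step matters most. Don't center amplitude within mouse or genotype, or the difference between genotypes stays unadjusted. Use a spline for a curved relationship. Check that the genotypes overlap in amplitude, because otherwise the model is extrapolating.

4. Refit without amplitude, then with a threshold above the twitches, picked with genotype hidden. A gap that adjustment or the higher threshold erases may just be weak learning. A gap among large responses of similar size points to timing.

5. Compare each mouse's latency coefficient of variation (SD/mean) at both thresholds, since correcting means leaves the extra scatter in place.

6. Report frequency, amplitude and adjusted timing separately, with confidence intervals. Include the unadjusted result, because adjustment can mask a knockout effect that changes both size and timing.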